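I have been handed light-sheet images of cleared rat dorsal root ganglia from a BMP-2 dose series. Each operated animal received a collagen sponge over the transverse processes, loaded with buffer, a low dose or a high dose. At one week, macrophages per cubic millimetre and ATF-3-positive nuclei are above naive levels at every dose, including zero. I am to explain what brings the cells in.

First I need rats given the identical operation with no sponge. My zero dose still contains buffer-soaked collagen, which can draw macrophages into ganglia it probably never touches. ATF-3 cannot settle the cause, since surgery alone can raise it just as much while recruiting fewer cells. I will subtract sponge-free density from zero-dose density to get the implant's share, and naive from sponge-free to get the operation's. Evidence across collagen products is thin, so I must measure ours. Until then, I can only call the implant a likely contributor.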